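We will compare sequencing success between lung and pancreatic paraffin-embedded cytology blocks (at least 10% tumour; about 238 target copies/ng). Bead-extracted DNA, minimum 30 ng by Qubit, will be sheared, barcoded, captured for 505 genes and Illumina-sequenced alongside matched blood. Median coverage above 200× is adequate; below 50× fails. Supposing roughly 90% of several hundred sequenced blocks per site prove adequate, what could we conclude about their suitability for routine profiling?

Adequate coverage in roughly 90% of blocks from each site would indicate that both are suitable for routine profiling. With about 300 blocks per site, each rate would have a 95% confidence interval of roughly ±3.5 percentage points, and their difference roughly ±5 points.

The 30 ng minimum could undermine this if fixed DNA supplied too few usable molecules to support the coverage. At 238 copies/ng, however, it provides about 7,100 copies of each target. Even if only roughly 10 to 20% survive library preparation and capture, that leaves about 700 to 1,400 independent molecules, comfortably above 200×. Unusually degraded blocks may still fall short, but they are already counted in the 10% that are not adequate.

The input minimum therefore leaves the straightforward reading intact. Lung and pancreatic cytology blocks that meet the tumour and DNA criteria are suitable for routine profiling with this 505-gene panel, with about nine in ten giving adequate coverage at either site.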